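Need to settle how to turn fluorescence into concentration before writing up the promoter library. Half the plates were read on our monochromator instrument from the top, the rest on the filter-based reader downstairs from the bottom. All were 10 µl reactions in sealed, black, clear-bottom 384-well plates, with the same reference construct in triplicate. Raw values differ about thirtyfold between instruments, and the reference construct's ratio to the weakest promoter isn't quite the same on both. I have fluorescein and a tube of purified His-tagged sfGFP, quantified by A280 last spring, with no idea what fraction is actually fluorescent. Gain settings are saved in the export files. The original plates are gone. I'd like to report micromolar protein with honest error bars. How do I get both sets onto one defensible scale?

I'd calibrate both readers with your sfGFP, corrected for its fluorescent fraction.

1. Spin the stock and remeasure A280. Denature a sample in 0.1 M NaOH and promptly read A447, using 44,000 M⁻¹ cm⁻¹ to get mature chromophore concentration.
2. Read triplicate dilutions in blank reaction mix, matching the original volume, plates, seals, optics and gains. Fluorescein is best kept for tracking drift.
3. Subtract blanks before converting, since background probably explains the ratio mismatch. Check for saturation too.
4. Rerun the reference and several weak to strong promoters on both readers to check agreement and, against the old reference values, drift.

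Report micromolar fluorescent sfGFP, combining between-plate, curve and stock uncertainties, and call the calibration retrospective. If the readers still disagree, report activity relative to each plate's reference.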